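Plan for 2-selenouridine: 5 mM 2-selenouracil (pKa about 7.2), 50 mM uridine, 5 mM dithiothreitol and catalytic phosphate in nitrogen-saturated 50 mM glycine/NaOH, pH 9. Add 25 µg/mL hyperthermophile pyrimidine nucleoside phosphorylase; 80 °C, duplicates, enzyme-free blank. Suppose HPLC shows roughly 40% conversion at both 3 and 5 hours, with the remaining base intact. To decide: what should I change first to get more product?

The same conversion at 3 and 5 hours, with the base intact, looks like equilibrium. Transglycosylation is reversible, and about 2 mM each of product and uracil, against 3 mM base and 48 mM uridine, gives an apparent equilibrium constant of roughly 0.03.

At pH 9 the base is almost entirely anionic, and the enzyme might accept that form poorly. But a merely slow reaction would keep climbing, from 40% to roughly 55–65% over those extra two hours if it were far from equilibrium. Poor acceptance changes how soon the plateau arrives, without setting its height. An early stop would require the enzyme to die, which is less likely for a hyperthermophile enzyme at 80 °C.

The equilibrium reading holds, so raise the uridine excess first. With 5 mM base, 100 mM uridine should give roughly 50% conversion and 250 mM roughly 65–70%, at the cost of more uridine to remove. Keep pH 9 for solubility, keep phosphate catalytic, and run until conversion levels off again.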